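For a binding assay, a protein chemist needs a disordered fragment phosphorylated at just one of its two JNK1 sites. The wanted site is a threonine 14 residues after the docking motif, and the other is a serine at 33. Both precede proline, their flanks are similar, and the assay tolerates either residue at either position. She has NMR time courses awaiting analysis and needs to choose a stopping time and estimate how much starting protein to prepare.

The yield depends on which site is faster. For independent sites, the probability that the wanted site has reacted is 1 − exp(−at), and the probability that the other has not is exp(−bt), where a and b are their rate constants. The useful fraction is their product:

F(t) = [1 − exp(−at)] exp(−bt).

Setting its derivative to zero, with r = a/b, gives the stopping time t = ln(1 + r)/a and the maximum F = [r/(1 + r)](1 + r)^(−1/r). This is about 38% for r = 2 and 72% for r = 10.

Assuming that the nearer site wins would probably overstate her yield badly. Within roughly 13 to 43 residues downstream, JNK1 responds mainly to acceptor and flanks, so her distant serine should lead, making r less than 1. She should exchange the acceptors, match the flanks if necessary, and avoid moving the unwanted site merely to add distance.

Reversal is not assured, and results differ among laboratories. She should measure both new rates, confirm independence with alanine mutants, and divide the amount needed by F, allowing extra for purification losses.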